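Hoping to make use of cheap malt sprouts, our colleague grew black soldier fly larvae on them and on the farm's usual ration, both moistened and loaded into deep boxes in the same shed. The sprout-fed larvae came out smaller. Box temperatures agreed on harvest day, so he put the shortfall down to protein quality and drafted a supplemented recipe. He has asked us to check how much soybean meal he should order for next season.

The order should wait, because it assumes a deficiency he has not shown. Damp feeds generate heat at different stages, and a gap exceeding 20 °C can vanish by harvest. If the sprouts overheated early, extra protein may fix nothing. He should rear another batch, recording every box's core temperature and sample weight daily from the start. If the temperatures diverge, he should compare both feeds uncooled and cooled to matching curves, at equal ration, moisture and density. A shortfall that persists at matched temperatures would justify testing a supplement.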